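When a cleanup takes away something distinctive, the remainder stops speaking for the whole. Soil scientists separate minerals in a dense salt solution, then rinse out the salt. Carbon leaves too, probably by dissolving and on dispersed particles, and some soils lose more than others.

Anatomists flattening a retina lose variable amounts of its edge, where cells are sparse. Count the rest perfectly and density still reads high. In both cases, the final number says nothing of what went missing.

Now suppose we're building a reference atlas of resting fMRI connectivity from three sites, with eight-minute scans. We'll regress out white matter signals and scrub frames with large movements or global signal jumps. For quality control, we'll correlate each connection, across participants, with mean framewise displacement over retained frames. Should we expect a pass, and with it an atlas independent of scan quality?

Notice that we measure movement after throwing out the worst of it. Trimming extremes makes unlike samples look alike. The scrubbed frames are our retinal edge, and participants, like soils, lose unequal amounts. Someone who loses many frames can show ordinary mean motion yet have noisier or biased connectivity. So a pass would be unsurprising, and we might wrongly certify the atlas.

You can leave soil unwashed, but we want those frames out, so we must test the loss itself. Within each site, correlate every connection with the number of scrubbed frames and the proportion retained, as well as mean displacement. Permute each measure across participants, and aim for over 95% overlap between observed and null distributions. If any measure fails, revisit denoising or exclusions and rerun all three.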